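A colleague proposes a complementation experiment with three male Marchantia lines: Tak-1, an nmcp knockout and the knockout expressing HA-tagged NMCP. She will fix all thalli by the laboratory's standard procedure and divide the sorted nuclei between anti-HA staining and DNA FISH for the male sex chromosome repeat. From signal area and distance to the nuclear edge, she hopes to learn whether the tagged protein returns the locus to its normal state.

The essential revision is to divide the tissue before fixation and put all FISH material into 0.1% formaldehyde. At routine strength the knockout gives no signal for this repeat, although Tak-1 does. She would have no mutant position against which to judge rescue. Light fixation reveals the knockout locus, which appears decondensed and internal.

I recommend the following sequence.

First, set aside tissue for anti-HA staining. Fixation in 1% formaldehyde followed by antigen retrieval works for that purpose.

Second, make the FISH fixative from 125 µL of 16% formaldehyde in a total of 20 mL. Treat thalli of all three lines for the same time at the same temperature, and then isolate the nuclei. The tagged line needs this treatment too, as its rescue cannot be assumed.

Third, hybridize and image the lines together. Look for intact DAPI outlines throughout and the usual peripheral preference in Tak-1. Passing this inspection argues against gross damage, while leaving open how faithfully the mutant's finer chromatin structure is preserved.

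Fourth, state how many intact nuclei show signal out of those examined in each line. Compare area and edge distance solely among the lightly fixed samples.

Fifth, follow up any blank line with chromosome spreads, using thalli fixed at 4°C for 30 minutes in 3:1 ethanol and acetic acid, and a Tak-1 control. Labelling there shows that the repeat has been retained, but cannot place it within an interphase nucleus.

Her write-up should leave the mechanism open. Heavier crosslinking could interfere with denaturation or probe entry in mutant chromatin, or it could dim every line equally and erase the most dispersed signal first.

With these changes, she should go ahead, and judge rescue by whether the tagged line regains a compact, preferentially peripheral locus with all three lines fixed at 0.1%.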